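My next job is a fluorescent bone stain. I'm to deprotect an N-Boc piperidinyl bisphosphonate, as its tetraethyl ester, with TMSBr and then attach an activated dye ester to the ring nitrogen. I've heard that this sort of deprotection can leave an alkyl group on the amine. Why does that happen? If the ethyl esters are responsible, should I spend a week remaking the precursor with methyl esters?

The cause isn't settled. N-alkylation is known from bench work on N-Boc piperidinyl diethyl phosphonates, with released ethyl bromide the likely but unproven agent. That gives me no grounds to call methyl esters safe, and they would release methyl bromide, itself an alkylating agent.

My bisphosphonate is a different substrate, but the possibility deserves a test because an N-ethyl piperidine cannot form the dye amide. I'll deprotect a few milligrams with and without additives, quench, and look for +28 by LC-MS.

The recipe to try first starts with drying the substrate with 3.5 equivalents of 3-mercaptopropyl silica. Dry acetonitrile and 6.0 equivalents of triethylamine follow, then 5.0 of TMSBr at 0 °C and 12–48 hours at room temperature. With four esters, I'll start by doubling those equivalents.

If the plain run lacks +28, I'll go without additives. If it alone has the peak, I'll use both. If both runs have it, I'll desalt the treated sample for proton NMR, then allow longer for O-ethyl or try more silica for N-ethyl. I'm keeping the ethyl precursor and setting up the two vials.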